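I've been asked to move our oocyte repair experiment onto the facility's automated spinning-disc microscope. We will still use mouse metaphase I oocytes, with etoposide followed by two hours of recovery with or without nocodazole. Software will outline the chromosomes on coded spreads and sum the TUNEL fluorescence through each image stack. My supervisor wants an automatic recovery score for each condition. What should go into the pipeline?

Every intensity the software records begins with an enzyme labelling DNA ends on the slide. In these oocytes, recovery in nocodazole leaves less label than recovery without it, although substantial damage remains. A better camera and blind scoring will simply record that misleading drop more precisely. Automated control checks will pass too, since drug-only chromosomes stay normal and fresh damage still lights up.

So the recovery score has to come from comet images. Before spreading, I'll hold back oocytes from the undamaged, freshly damaged and recovered groups, with and without nocodazole, for alkaline comets. The script will take tail DNA and compute (recovered − undamaged)/(freshly damaged − undamaged) for each condition within each replicate. If we want a score specific to double-strand breaks, I'll add neutral comets.

TUNEL stays in as confirmation that etoposide worked. Its low recovery values in nocodazole will be marked as probable under-detection, with no comet-based correction. I'll have the pipeline report better repair in nocodazole only when the comet fraction is lower.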